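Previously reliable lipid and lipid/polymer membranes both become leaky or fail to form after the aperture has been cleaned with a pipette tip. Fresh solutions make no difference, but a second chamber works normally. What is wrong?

The pipette tip has most likely damaged the aperture. A scratched, stretched or burred rim cannot support a good seal with either membrane type, and the working second chamber largely clears your solutions and technique.

Compare both apertures under a microscope, looking from each side.

- If the rim is ragged, oval or creased, replace the film, or the cup if the aperture is built in. Cleaning will not repair it.

- If it looks intact, the tip may have smeared grease or debris onto it. Rinse with water, ethanol and then hexane, using solvents only on compatible parts (neither on acrylic). Dry fully and reapply your usual pretreatment, such as 1% hexadecane in pentane.

- If membranes form with normal capacitance but a steady leak remains, the film may have been pushed off its seal. Reassemble with fresh grease, kept away from the hole. To check the seal, mount an unpunched film, which should pass essentially no current at 100 mV.

I would allow one clean and retry, then replace the aperture even if it looks fine, since small nicks are easy to miss. Fitting a new film is also the quickest confirmation. In future, clean with a gentle stream of liquid and dry with nitrogen, without touching the rim.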